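A low oxidised glutathione reading after dichloromethane extraction looks like lost analyte. Probably, though, leftover solvent is slowing the detecting enzyme, a handicap that unextracted standards escape. Whenever preparations differ in what reaches the detector, signal changes need not reflect changes in amount.

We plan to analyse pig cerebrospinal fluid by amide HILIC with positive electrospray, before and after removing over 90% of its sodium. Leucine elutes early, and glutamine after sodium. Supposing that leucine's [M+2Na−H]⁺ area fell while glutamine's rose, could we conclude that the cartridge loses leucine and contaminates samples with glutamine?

Sodium, like the solvent, can depress detection, but it also forms the measured ion. We might therefore blame the cartridge for changes arising in the spray.

In plasma, limited evidence shows this very pattern. Desalting can increase disodium areas for polar amino acids following sodium, probably because suppression restricts them more than sodium availability does. Only the earliest, least polar ones decrease. For cerebrospinal fluid this remains a suspicion, so check it:

1. Locate sodium and confirm removal at m/z 226.95.
2. Run an extraction blank, and compare labelled leucine added before and after the cartridge.
3. Infuse labelled analytes after the column while injecting both extracts and solvent. If suppression is responsible, desalting should restore signal at glutamine's retention time.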